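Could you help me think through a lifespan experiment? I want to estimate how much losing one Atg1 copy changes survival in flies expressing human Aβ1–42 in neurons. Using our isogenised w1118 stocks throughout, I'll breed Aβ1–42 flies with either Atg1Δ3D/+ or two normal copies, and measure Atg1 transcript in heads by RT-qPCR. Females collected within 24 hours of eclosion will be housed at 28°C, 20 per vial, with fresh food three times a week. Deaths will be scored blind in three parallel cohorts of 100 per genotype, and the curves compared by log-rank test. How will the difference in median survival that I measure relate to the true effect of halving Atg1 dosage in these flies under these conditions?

For the measured difference to mislead you, something besides Atg1 dosage would have to differ consistently between the groups. Genetic background is the usual candidate, since a mutant stock can bring in longevity variants of its own. That requires the stocks to differ in background, though, and yours are all isogenised to w1118. The little donor DNA remaining beside the allele is unlikely to shift survival appreciably. Both groups also share the Aβ transgene, sex, age, density, temperature and feeding schedule, and deaths are scored blind.

That leaves sampling noise. With 300 females per genotype, I would expect uncertainty of roughly a day or two in the difference between medians, and the three cohorts will show how consistent it is. The RT-qPCR will tell you how closely losing one copy comes to halving the transcript.

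Your measured difference should therefore be a fair estimate, in both direction and size, of the true effect of losing one Atg1 copy in these Aβ1–42 females at 28°C.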